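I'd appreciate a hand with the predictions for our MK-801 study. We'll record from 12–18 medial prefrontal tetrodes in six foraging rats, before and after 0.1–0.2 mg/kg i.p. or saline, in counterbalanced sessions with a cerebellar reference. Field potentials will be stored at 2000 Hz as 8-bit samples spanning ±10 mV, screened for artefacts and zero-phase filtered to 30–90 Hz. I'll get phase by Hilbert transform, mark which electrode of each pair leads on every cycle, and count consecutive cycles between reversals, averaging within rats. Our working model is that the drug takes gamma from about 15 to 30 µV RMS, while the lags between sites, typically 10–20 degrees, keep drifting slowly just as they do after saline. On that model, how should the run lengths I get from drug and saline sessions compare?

Identical lag dynamics give identical run lengths only if phase is measured equally well, so your digitization matters. Eight bits across 20 mV gives 78 µV steps and about 23 µV RMS of quantization noise. Assuming larger, slower potentials spread that evenly over 0–1000 Hz, about 5.5 µV remains in your gamma band.

With independent noise on two electrodes, the phase-difference error is roughly 21 degrees at 15 µV RMS and 11 degrees at 30 µV. Both are comparable to your lags. A true 15-degree lead would be assigned the wrong sign on roughly 24% of saline cycles but only 8% of drug cycles. Treating cycles as independent gives mean runs of about three and seven cycles. Amplitude fluctuations and drift will alter those estimates, but false reversals should far outnumber slow, real ones.

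You should therefore expect runs roughly two to three times longer after MK-801, even with unchanged lag dynamics. The apparent stabilization would come from a better signal-to-noise ratio. Store 16-bit data, or narrow the range to about ±1 mV if clipping allows. Then check for remaining amplitude bias by adding noise to the drug recordings until their signal-to-noise ratio matches saline, which on your model should remove the difference.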